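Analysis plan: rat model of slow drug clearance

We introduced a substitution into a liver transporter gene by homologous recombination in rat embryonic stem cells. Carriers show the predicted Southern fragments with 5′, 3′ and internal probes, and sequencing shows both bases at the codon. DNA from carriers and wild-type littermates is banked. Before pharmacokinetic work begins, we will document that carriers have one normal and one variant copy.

The natural first move is to repeat the blot with another enzyme. That still examines only nearby structure. If targeting duplicated a region reaching beyond the restriction sites, a normal copy could sit beside the variant, with its band hidden under that of the untargeted chromosome.

Our deciding measurement will therefore be dosage.

1. Run digital PCR for a sequence near the codon, shared by both versions, and for a reference locus on another autosome.
2. Calculate copies as 2 × (target/reference in the carrier) ÷ (target/reference in wild type).
3. Accept replacement at two copies. Three indicates an extra copy, and a 2:1 normal-to-variant ratio with allele-specific probes identifies it as normal. Sanger peak heights are too imprecise for this purpose.
4. Once homozygotes are available, confirm that they lack the normal band.

An abnormal result will pause dosing while we map the rearrangement by genome sequencing and establish which proteins it produces. Until dosage or breeding supports replacement, records will read "mutation present, fragments consistent with correct targeting."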